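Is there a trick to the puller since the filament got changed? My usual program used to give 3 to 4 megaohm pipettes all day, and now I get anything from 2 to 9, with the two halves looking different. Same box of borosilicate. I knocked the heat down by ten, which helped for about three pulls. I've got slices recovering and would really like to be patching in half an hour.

My bet is that the new filament is loose or off centre, since a wrong heat setting alone usually gives consistently wrong pipettes. With the puller off and cool:

- Snug up the filament clamp screws, because poor contact makes the heating vary between pulls.
- Load a capillary and check that it runs through the centre of the filament without touching, and that the filament isn't squashed or twisted.
- On a Sutter, check that the filament is centred over the air jet, which should be 2 to 3 mm below it. Misalignment here gives unequal halves.

Then run a ramp test, if your puller has one, as the old heat value belongs to the old filament. Use your previous offset from ramp, or start at ramp if you don't know it. Pull three capillaries, clamping both ends evenly and leaving a minute or two between pulls, since warming jaws could explain why your fix wore off. Once they match, lower the velocity a unit or two at a time for larger tips, or the second heat on a vertical puller.

If it's still erratic after 15 minutes, borrow a puller, or pull a dozen and pick the best tips under the microscope, checking resistance in the bath. Replacing a distorted filament or spent desiccant can wait until tonight.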